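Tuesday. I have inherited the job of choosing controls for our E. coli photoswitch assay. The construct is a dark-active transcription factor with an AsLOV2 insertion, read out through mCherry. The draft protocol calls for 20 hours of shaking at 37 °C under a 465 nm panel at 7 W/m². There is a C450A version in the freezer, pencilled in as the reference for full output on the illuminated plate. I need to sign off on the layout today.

My instinct says that no cysteine means no adduct and no response. But I can only trust that for a quick trip across the bench. Here, 7 W/m² × 72,000 seconds gives about 500 kJ/m², beyond the roughly 350 that can switch C450A, probably through flavin photoreduction. I should expect my supposed maximum to be dim, shaking or not.

I'll take full output from foil-wrapped cultures and put the insert-free factor under the panel. Since the threshold is unknown, I'll test C450A at several durations up to 20 hours, at matched culture temperature.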